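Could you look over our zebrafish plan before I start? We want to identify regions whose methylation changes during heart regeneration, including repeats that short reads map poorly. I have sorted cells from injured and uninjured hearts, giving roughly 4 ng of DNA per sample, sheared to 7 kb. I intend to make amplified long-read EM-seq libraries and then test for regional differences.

Your statistical power depends on distinct molecules, so change the denaturation before APOBEC. The default, 85 °C with 20% formamide, probably breaks more long templates, leaving losses that PCR cannot reverse.

Elute the protected, cleaned DNA in 6.6 µL and add 13.4 µL formamide to reach about 67%. Give it 10 minutes at 80 °C, then ice it. Proceed straight to the 100 µL deamination, as APOBEC tolerates the carryover.

Expect higher yield. Improved complexity is less certain, so pilot both conditions on one sample, comparing duplicates with cycles and depth matched.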